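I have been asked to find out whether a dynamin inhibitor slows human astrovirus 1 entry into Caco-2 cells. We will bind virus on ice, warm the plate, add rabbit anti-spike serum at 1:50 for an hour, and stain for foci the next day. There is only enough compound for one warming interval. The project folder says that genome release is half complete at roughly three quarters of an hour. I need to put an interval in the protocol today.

My first thought is 30 minutes, since uptake has to precede genome release. But my plate will measure when serum stops being able to prevent infection, and that can come much later. For this virus in these cells, I should expect half-escape at about two hours with polyclonal serum, or about one hour with a monoclonal. At 30 minutes, my controls could have so few foci that no inhibition would show. Perhaps concentrated antibody interferes with entry already in progress, though that is untested.

Finding the right interval costs no compound, so I will do that first.

1. I will fix the serum lot, dilution, exposure time and temperature, and recalibrate if any of them changes.
2. I will add serum to some wells before any warming. They should be nearly blank. If they are not, either neutralization is inadequate or the plate warmed early.
3. With vehicle alone, I will add serum after 0, 30, 60, 120, 180 and 240 minutes, keeping matched wells without serum. I will go longer if counts are still climbing, and repeat with earlier points if the 30-minute wells are already past halfway.
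4. I will divide foci with serum by foci without it and interpolate the time at which this fraction reaches 0.5.
5. At that time I will compare inhibitor and vehicle under identical stopping conditions, dividing each by its own no-serum wells. A lower fraction with inhibitor would indicate slower entry.

If there is no room for the pilot, I will write down two hours. That estimate rests on very few antibody preparations, and the temperature of the antibody step behind it is uncertain, so our serum could differ.

Should a delay appear, I will request more compound and see whether neutral red photoinactivation, which needs no antibody, gives a similar fold change in half-time.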